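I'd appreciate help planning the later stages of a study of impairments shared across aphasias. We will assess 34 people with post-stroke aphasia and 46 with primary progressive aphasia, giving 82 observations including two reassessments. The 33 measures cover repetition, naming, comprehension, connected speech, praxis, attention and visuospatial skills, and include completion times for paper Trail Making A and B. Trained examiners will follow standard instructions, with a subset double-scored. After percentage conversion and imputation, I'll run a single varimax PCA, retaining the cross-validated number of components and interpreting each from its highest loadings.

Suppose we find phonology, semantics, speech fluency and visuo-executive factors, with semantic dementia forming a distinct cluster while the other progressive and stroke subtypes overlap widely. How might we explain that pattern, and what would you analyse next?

Let's sit in the patient's chair for Trail Making. We must understand the instructions, scan the page, keep the sequence in mind and move a pencil, perhaps with the non-dominant hand after a stroke. Our time therefore includes motor slowing, which double-scoring cannot detect. Could that create the pattern? These are two of 33 measures, so they could colour the visuo-executive factor, but they are unlikely to generate three language factors or isolate semantic dementia. If untimed visuospatial and attention tasks also load on that factor, its interpretation is reasonably secure.

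We should also ask whether pooling creates axes that merely separate stroke from degeneration. That would tend to pull the cohorts apart, whereas we see wide overlap, so it is unlikely to dominate.

We can therefore read the pattern as graded variation in shared systems. Semantic dementia follows relatively focal anterior temporal atrophy, producing severe semantic loss with comparatively preserved phonology, fluency and visuospatial skill. Middle cerebral artery strokes and the other progressive aphasias affect overlapping frontal, temporal and parietal networks in varying proportions, giving mixed profiles that cross diagnostic labels.

Next, we would compare loadings between cohorts, cautiously given their sizes, and refit without the two reassessments and without the Trail Making times, checking that those were scaled in the right direction. An oblique rotation would show how much the factors share through overall severity. We would then quantify each subtype's separability with cross-validated classification and relate factor scores to lesion and atrophy maps.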